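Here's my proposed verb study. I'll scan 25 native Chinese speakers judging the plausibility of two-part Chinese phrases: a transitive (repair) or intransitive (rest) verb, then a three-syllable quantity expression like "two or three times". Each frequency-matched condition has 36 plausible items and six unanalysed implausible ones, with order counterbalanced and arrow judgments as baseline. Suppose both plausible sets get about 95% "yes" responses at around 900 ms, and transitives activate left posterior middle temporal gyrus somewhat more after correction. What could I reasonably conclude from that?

Let's go through what each piece does besides its intended job. The quantity expression is meant to be a neutral ending, but it leaves the transitive verb without an object. If "repair two or three times" sounded incomplete, we might be imaging a response to awkward wording. Chinese, however, readily omits objects, and expressions counting events follow both verb types naturally. Awkwardness strong enough to drive the contrast should also lower acceptance or slow responses. We have 95% acceptance and about 900 ms for both, so a subtle difference remains possible but is an unlikely main explanation.

The verbs themselves bring meaning along with grammar. Frequency is matched, but "repair" evokes something being repaired, and readers may silently supply it. That could contribute appreciably to posterior temporal activity. Since it follows from the verb taking an object, it belongs to the effect we want, although we can't separate stored grammatical information from representing the implied participant.

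Now we come to the dull parts. With only six implausible items per condition, people could favour "yes", and always pressing it would score about 86%. That bias is shared by both conditions, so it shouldn't create the contrast, and rejection of those items would confirm that people were reading. The keypress is the same for both sets, counterbalancing handles order, and the arrow baseline cancels in the direct comparison.

We can reasonably conclude that transitive verbs in this frame recruit left posterior middle temporal gyrus somewhat more than intransitives, at comparable acceptability and speed. That supports sensitivity to argument structure or its associated meaning. We would stop short of calling the region specific to syntax or necessary for processing transitivity.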